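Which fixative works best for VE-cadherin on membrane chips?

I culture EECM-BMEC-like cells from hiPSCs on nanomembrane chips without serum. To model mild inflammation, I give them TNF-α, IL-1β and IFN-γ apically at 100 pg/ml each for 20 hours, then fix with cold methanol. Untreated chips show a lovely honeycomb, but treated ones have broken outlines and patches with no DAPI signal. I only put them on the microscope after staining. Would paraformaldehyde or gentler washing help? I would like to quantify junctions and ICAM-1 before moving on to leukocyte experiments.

Best answer: Those cells were probably gone before you added methanol. Your dose looks mild beside the 1 to 10 ng/ml used on other endothelia, but these monolayers can lose cells at 50 to 100 pg/ml of each cytokine. Expect activation near 10 pg/ml and mostly disrupted barriers near 25 pg/ml. Lowering the dose matters much more than changing the fixative.

1. Run 0, 1, 10, 25, 50 and 100 pg/ml per cytokine, keeping your medium, apical dosing and 20-hour exposure.
2. Scan each entire membrane by phase contrast while the cells are alive. Note whether gaps are smaller or larger than one cell. Anything missing now cannot be blamed on staining.
3. Measure lucifer yellow passage for one hour, since a continuous layer can still leak. Calculate Ps = Ct·V/(Ci·t·A), where Ct and V are the collected concentration and volume, Ci is the input concentration, t is time and A is membrane area. Then use 1/Pe = 1/Ps − 1/Pm, taking Pm from coated chips without cells.
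4. In units of 10⁻³ cm/min, call Pe up to 0.6 tight, 0.6 to 1.5 leaky, and anything higher disrupted. Check that untreated chips sit near 0.4. List chips too damaged to assay, or you will understate the injury.
5. Fix and stain, divide ICAM-1 intensity by that of same-day controls, and count nuclei. A rise of roughly half with no loss of nuclei is a plausible mild response.
6. Take about 10 pg/ml forward for leukocytes if your pilot supports it, because large holes may erase a chemokine gradient. Reserve about 25 pg/ml for studying breakdown.

These doses come from a single line on one platform, and the reason for the sensitivity is untested. Repeat the series if you change line, add serum, use one cytokine or introduce flow.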